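Staining whole embryos for RNA is meant to show where and when a gene becomes active. In dense facial tissue, however, it can overlook weak signals that thin frozen sections reveal, perhaps because the probes penetrate badly.

Another standard test separates two cell populations with a porous membrane to see whether fats travel between them. It can show nothing even when fluid carried across by pipette does transfer them, possibly because large carriers cannot pass the pores. Either way, an obstacle between target and detector could be mistaken for absence.

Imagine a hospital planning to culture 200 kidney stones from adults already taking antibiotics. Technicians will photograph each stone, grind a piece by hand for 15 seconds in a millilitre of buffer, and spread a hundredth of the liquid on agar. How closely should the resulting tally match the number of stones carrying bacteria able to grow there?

Expect it to fall short. Mineral is the obstacle here, and the agar is the detector. Bacteria probably stay lodged in the larger crumbs. Heavily colonized stones will usually register anyway, but one that should give two colonies may give none.

For such stones, the crushing method decides the verdict. Early evidence suggests that quick grinding overlooks around a quarter of detectable positives. Shaking with metal beads does better, apparently freeing more microbes than it kills. The hospital should use one 15-second burst at about 8,000 rpm in reinforced tubes, check that this produces a slurry, and follow up even single colonies.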